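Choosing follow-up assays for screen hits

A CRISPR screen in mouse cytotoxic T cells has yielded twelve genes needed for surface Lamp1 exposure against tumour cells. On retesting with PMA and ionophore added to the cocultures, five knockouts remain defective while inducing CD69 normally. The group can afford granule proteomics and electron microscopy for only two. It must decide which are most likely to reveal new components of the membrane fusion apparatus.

The five hits must first be sorted by their dependence on target contact. PMA and ionophore bypass proximal TCR signalling, yet alone they may release few granules despite inducing abundant CD69. The extra release against targets requires integrins. A shortlist based on failed rescue can therefore include adhesion genes such as talin, whose loss also spares surface LFA-1 and centrosome polarisation.

The decisive step is to split the response. Stain each knockout and a control for Lamp1 and CD69 after 90 minutes in medium, drugs, antigen-loaded targets, or drugs with targets. Begin at 10 ng/mL PMA and 1 µM A23187, titrate antigen, and include 10 µg/mL LFA-1-blocking antibody and its isotype control. Then calculate:

Target-dependent release = Lamp1 (drugs with targets) − Lamp1 (drugs alone)

Hits that reduce drugs-only release are the best secretory candidates, provided the control rises clearly above background. Hits that remove only target-dependent release probably affect contact.

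Next, combine differently labelled T cells and targets 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Express double-positive flow events as a fraction of all T cell events.

Then compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1 on the same surface. A missing boost implicates the LFA-1 pathway. Examine such hits for ICAM-1 adhesion and, separately, for pulling on DNA tension probes, although a distinct role for force is less certain than the need for contact.

This ranking rests mainly on cultured mouse cells, and findings elsewhere are mixed. Verify that blockade removes the increment in your controls. If it does not, stain the targets for ICAM-1 and consider other integrins.

Spend the budget on hits with impaired secretion and intact contact. Leave unresolved genes annotated as required for efficient target-induced degranulation, with adhesion, delivery and fusion all open.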